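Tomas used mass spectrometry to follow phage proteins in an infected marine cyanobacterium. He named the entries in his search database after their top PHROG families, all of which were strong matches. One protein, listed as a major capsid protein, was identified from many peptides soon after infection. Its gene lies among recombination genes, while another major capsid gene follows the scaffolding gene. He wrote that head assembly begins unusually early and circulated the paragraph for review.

The peptides establish which protein was present, but its name came from a database. Neither good spectra nor a strong family match can verify that name, and a second major capsid protein is a reason to question it.

Tomas should treat the gene beside the scaffolding gene as the likelier capsid. He should build an HHblits profile for the early protein against UniRef30 and search pdb70, considering hits above 80% probability with E-values below 1e-3 and checking that they span most of the protein. If these point to a recombination function, in agreement with the neighbors, he should rename it as putative and record the former label, release and evidence. He should also check that relatives share the arrangement. Conflicting or uninformative evidence means reporting an uncertain function, as location alone settles nothing.

The same reasoning makes Kuttervirus phrog_800, labelled a small terminase in September 2021, a probable deoxynucleoside kinase. A mistake of that kind puts a protein in the wrong stage of infection, so the assembly claim should wait.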